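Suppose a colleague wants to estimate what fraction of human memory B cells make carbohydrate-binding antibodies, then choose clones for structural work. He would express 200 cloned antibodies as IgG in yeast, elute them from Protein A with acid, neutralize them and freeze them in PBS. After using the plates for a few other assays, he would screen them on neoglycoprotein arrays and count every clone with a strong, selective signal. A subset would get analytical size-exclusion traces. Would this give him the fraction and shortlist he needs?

He should stabilize the antibodies before their first freeze and vet the hits on the array before counting them. Freezing IgG in plain PBS can create selective-looking false binding that builds with each cycle, and acid elution can add more. Analytical size exclusion can miss the problem. Bench experience, which is only a rough guide, suggests that about half of a stored panel made this way may show suspect binding. That could badly inflate his fraction and misdirect the structural work.

He should neutralize promptly, then obtain clean starting material by preparative size exclusion. After measuring concentrations and holding back unfrozen portions, he should combine four volumes of antibody with one of 1 M trehalose, record the concentration as 80% of the original, and store single-use aliquots at −80 °C. Bovine serum albumin (BSA) at 1% also works, but trehalose suits clones destined for further chromatography.

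Next, he should array unfrozen, plain-frozen and trehalose-frozen portions of several clones and a protein-specific control, using the screen's thaw count. Signals unique to plain freezing identify spots to flag. Signals that survive trehalose call for another stabilizer or unfrozen samples, and suspect signals that precede freezing call for repurification.

Every clone then needs its own inspection, since acid affects different antibodies differently. Freezing artifacts appear on dinitrophenylated BSA and the α2-8, α2-4-linked Kdo trisaccharide. Acid can affect those, a highly charged glycosaminoglycan, and Galα1–4Gal on the carboxyethylthioethyl linker. He should distrust a clone that binds one of these while ignoring close relatives or the same glycan on another linker.

For the count, he can exclude clones whose only glycan hits are these spots, listing them separately because some may be true binders. Any that matter should be repurified and retested before rejection. He should calculate the fraction from the remaining hits and choose structural candidates from those that bind as clean preparations.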